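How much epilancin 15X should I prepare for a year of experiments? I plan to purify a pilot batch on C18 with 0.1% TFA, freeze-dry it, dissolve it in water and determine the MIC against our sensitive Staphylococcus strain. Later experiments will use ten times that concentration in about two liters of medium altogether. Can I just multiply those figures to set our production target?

The multiplication is fine, but that preparation will inflate the MIC and your target with it. TFA-purified 15X gives much lower MICs once it has been repeatedly freeze-dried from dilute HCl, most likely because this removes trifluoroacetate that survives ordinary drying.

Take your dried pilot batch up in 2 mM HCl, trying 3 mL per mg, then freeze it in liquid nitrogen and lyophilize overnight. Do this three times or more, allowing four to five days overall. Keep the acid dilute to protect the dehydroamino acids, and verify the intact mass afterward.

Make the stock in sterile water and measure its concentration at that point, as the starting weight won't account for losses or the new salt form. Test a twofold series from 20 down to 0.01 µM. A sensitive staphylococcus should come in below roughly 1 µM.

Your requirement in micromoles is then the MIC in µM × 10 × 2 L, plus an allowance for handling losses. Base the target on the exchanged pilot, and put each production batch through the identical treatment.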